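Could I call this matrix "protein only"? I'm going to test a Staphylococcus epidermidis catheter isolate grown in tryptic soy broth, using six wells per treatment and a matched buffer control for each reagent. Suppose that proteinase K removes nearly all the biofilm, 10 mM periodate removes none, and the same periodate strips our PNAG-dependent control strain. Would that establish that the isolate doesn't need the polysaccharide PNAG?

Readers may wonder whether soaking alone loosens the protease wells, but your matched buffers account for that. Look instead at how you reach "only": one attack works, another doesn't, and the second target is declared irrelevant. A structure with two necessary supports falls when either is cut, so the successful attack says nothing about the other support. Everything then hangs on whether the unsuccessful one really cut anything.

Here it may not have. Periodate can leave PNAG-dependent S. epidermidis biofilms in place, and the likely reason is that the backbone survives the opening of its sugar rings. Your control shows that the solution can remove that particular strain, which doesn't guarantee removal of others. A mixed matrix could give precisely your pattern, and you would miss its PNAG.

So that result wouldn't show PNAG to be dispensable. You could write "protein contributes; PNAG undetermined, possibly mixed". Reports of periodate resistance are inconsistent between labs, with no established error rate, so check your own isolate. Alongside periodate, apply dispersin B, which hydrolyses PNAG, at 20 µg/ml for 30 minutes at 30°C, and run an anti-PNAG dot blot. If dispersin B also detaches the biofilm, it depends on both materials. If it doesn't and the blot is positive, PNAG is present with no demonstrated structural role. Write "protein-dependent and PNAG-independent" only when dispersin B fails and the blot is negative.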